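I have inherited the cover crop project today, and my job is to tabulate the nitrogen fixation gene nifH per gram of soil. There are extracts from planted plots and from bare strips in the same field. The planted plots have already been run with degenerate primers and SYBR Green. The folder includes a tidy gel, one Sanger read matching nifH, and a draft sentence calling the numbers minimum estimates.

The dye counts whatever degenerate primers amplify, and a tidy band and matching read can conceal many unrelated sequences, each individually rare. So I must treat these "minimum estimates" as possibly inflated. I'll run the bare strips as background and deep-sequence high, low and background products. Then I'll multiply each count by its fraction of quality-filtered reads confirmed as nifH, purely as a sensitivity check. If that fraction is low, or the difference from background vanishes, I'll redesign the primers. Meanwhile, my table will say "apparent copies" and explain why.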